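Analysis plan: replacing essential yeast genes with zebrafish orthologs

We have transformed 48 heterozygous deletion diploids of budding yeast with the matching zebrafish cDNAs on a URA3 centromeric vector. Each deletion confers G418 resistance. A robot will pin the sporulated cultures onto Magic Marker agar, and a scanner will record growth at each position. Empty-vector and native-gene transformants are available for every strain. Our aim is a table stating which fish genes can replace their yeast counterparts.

No gene will be declared negative from a scan. Pinning uses the same haploid selection as hand plating, which can miss roughly a third of real complementation, sometimes including rescue by the native gene. Background growth may conceal weak rescue, so a successful native control shows only that strong rescue is detectable. We will reserve time for tetrad dissection of at least half the genes.

1. Each construct will be pinned beside both controls. A clear excess over empty vector will be accepted once plasmid dependence is confirmed.
2. Every negative or ambiguous construct will be dissected with both controls, however well its native control grew. We will use the existing diploids, nonselective medium, and about a week of incubation.
3. All survivors will be counted, including tiny colonies. Empty vector should yield at most two per tetrad, and rescue should sometimes yield three or four. Four will not be required, because some spores receive no plasmid.
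4. Colonies will be replica-plated. Those that resist G418, grow without uracil, and fail on 5-FOA will count as rescued.
5. We will begin with twenty tetrads and continue until about fifteen wild-type spores carry the plasmid, implying that similarly many deletion spores received it.

Recurring rescued spores will be reported as "complements", with "partial" added if their colonies are consistently smaller than those rescued by the native gene. "Does not complement" will require adequate dissection, no rescued spores, and successful native rescue. Native failure in tetrads or surviving empty-vector deletion spores will mean "unresolved". Array and dissection results will occupy separate columns, with a note that negatives may reflect expression, localization, or codon usage.

The miss rate rests on thin evidence, laboratories report mixed results, and the false-positive rate is poorly known. The analyst should therefore track how many negatives are overturned here and also dissect a few positives.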